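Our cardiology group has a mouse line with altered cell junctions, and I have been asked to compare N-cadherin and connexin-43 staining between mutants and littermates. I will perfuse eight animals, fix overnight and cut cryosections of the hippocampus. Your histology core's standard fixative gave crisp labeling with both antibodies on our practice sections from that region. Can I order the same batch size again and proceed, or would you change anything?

Our standard fixative is glyoxal with acetic acid. That acid becomes a concern in heart muscle, where it can sharply weaken junctional staining and plain 3% glyoxal in PBS is the better starting point. Your sections are hippocampus, however. Acidified glyoxal works well in brain, and your practice slides show that it suits both antibodies, so go ahead with the recipe unchanged. Give mutants and littermates the same fixation time, stain them together with a control lacking primary antibody, and image everything at identical settings.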